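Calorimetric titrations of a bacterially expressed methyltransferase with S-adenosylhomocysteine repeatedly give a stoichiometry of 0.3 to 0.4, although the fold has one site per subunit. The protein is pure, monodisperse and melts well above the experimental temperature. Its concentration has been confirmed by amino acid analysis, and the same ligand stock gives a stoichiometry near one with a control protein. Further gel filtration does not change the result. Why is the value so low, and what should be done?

Most likely, 60 to 70% of your protein already contains SAH or SAM carried over from the bacteria. Tightly bound cofactor can survive gel filtration, and amino acid analysis counts occupied and empty protein alike.

Check A260/A280 first. Clean protein gives about 0.55 to 0.6, and bound adenosine raises this. To confirm, precipitate about 100 µL of 50 µM protein with cold perchloric acid, spin, and analyse the supernatant by HPLC against SAH and SAM standards. Include methylthioadenosine, a SAM breakdown product. About 0.6 to 0.7 equivalents would explain your result.

To empty the sites, bind the protein to its affinity resin and wash slowly with 1 to 2 M urea, then return to native buffer. Alternatives are prolonged dialysis against buffer containing activated charcoal or, for SAM, turnover with excess substrate followed by SAH nucleosidase treatment and repurification. Fall back on full unfolding and refolding. Apo protein is often less stable, so recheck the absorbance ratio and titrate promptly. Treat your present affinity as provisional, since resident ligand can compete.

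If no cofactor is released, suspect an inactive fraction and try a fresh preparation with reducing agent, followed by ion exchange. Negative cooperativity is also possible in an oligomer, so titrate to a higher molar ratio to look for a weaker second phase.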